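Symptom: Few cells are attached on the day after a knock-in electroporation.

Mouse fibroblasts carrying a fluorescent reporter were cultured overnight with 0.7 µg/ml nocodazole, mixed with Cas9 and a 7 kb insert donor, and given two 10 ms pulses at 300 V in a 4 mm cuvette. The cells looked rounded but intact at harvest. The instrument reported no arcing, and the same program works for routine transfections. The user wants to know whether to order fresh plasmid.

Likely cause: The pulse was too strong for arrested cells. Overnight nocodazole can turn a well-tolerated program into a lethal one, for reasons that remain unproven. New plasmid alone is unlikely to solve this.

To keep the pretreatment, do the following.

1. Lower the setting to 250 V, or 625 V/cm. This is the main correction, and it should leave a large majority alive. Retain two 10 ms square pulses, separated by 10 seconds.
2. Limit drug exposure to 15 hours. Going to 18 hours costs viability, while 12 hours can leave fewer survivors after selection.
3. Load about two million cells and 20 µg plasmid in 250 µl Opti-MEM. Ethanol-washed DNA at about 2 µg/µl helps survival with large constructs.
4. Pulse arrested aliquots at about 75%, 85% and 100% of the routine voltage, and seed an equal arrested aliquot without pulsing. Next-day survival is the live pulsed count divided by the live unpulsed count. Adopt the voltage giving the greatest number of live transfected cells.

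Because pretreatment improves knock-in only marginally, dropping it may be the better remedy.

1. Harvest untreated cells and include 7 µl of 2.5 mg/ml nocodazole in the 250 µl mix. The resulting 70 µg/ml is intentionally 100 times the culture dose. Do not expect a benefit at 40 µg/ml or below.
2. Apply the routine program, plate without drug, and renew the medium 15–18 hours later.
3. Run a parallel cuvette with the same DMSO content, about 3%. The drug may give around four times the apparent knock-in.

With either remedy, score at about ten days and amplify and sequence both junctions. Resistance can persist without correct insertion, and deletions can also extinguish fluorescence.

Limits: This advice derives from one puromycin-enriched reporter line and is unverified for endogenous loci, other cell types and Cas9 ribonucleoproteins. Other laboratories report mixed outcomes, so pilot it before using valuable cells.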